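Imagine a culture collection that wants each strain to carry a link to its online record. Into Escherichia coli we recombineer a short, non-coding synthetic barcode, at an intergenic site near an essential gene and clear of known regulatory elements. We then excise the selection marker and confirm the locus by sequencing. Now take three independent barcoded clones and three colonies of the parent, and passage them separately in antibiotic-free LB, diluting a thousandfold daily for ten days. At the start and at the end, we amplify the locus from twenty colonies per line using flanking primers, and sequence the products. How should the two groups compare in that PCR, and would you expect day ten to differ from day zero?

Ten thousandfold dilutions amount to about 100 generations, so the question is whether an altered barcode could arise and spread in that time.

The insert might disturb the neighbouring essential gene or burden the cell. A short non-coding sequence adds negligible replication cost, however, and this one avoids known regulatory elements. Even a slight growth defect would not remove it, because the lines are passaged separately and no parental cells are present to take over. A deletion mutant would have to arise first. Starting at roughly one in a million, it would need an advantage of around 10% per generation to become detectable among twenty colonies, which is implausibly large here.

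Marker excision also does something besides removing resistance, since it usually leaves a recombinase recognition scar. That adds a little length, but a single site cannot excise the barcode, and the locus has already been confirmed by sequencing. Antibiotic-free LB is harmless to retention because the insert is replicated with the chromosome. At roughly 10⁻¹⁰ to 10⁻⁹ mutations per base per generation, a 100-base insert has only about a one in a million to one in a hundred thousand chance of changing per lineage.

Both groups should therefore give a single PCR product. All sixty barcoded colonies should give the longer one, increased by the barcode plus any scar and carrying the intended sequence, while all sixty parental colonies should give the shorter wild-type product. Day ten should look the same as day zero.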